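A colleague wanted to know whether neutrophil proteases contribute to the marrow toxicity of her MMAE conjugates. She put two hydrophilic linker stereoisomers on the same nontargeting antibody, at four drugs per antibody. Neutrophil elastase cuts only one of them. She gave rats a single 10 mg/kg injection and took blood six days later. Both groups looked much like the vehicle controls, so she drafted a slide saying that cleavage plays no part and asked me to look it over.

That slide could report a false negative. Early counts appear mainly to reflect hydrophobicity, whereas cleavage injury seems to accumulate. She should confirm matched hydrophobicity and antibody exposure, then give vehicle or either conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. Neutrophils and reticulocytes should be counted before dosing on days 8 and 22, and on day 29. Lower late counts with the cleavable linker would implicate cleavage. Evidence for this schedule is thin, so she should check her counts against day 29 marrow histology.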